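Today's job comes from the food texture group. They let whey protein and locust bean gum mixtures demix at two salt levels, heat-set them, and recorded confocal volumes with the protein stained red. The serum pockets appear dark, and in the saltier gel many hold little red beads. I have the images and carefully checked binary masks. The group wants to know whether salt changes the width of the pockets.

First I must count those protein beads as serum. I will label the protein in 3D, reassign fully surrounded islands in a copy of each mask, and only then compute local thickness. Otherwise the distance transform stops at every bead, and one central speck can halve a pocket's inscribed diameter despite perfect segmentation. Salt would seem to shrink the pockets simply because that gel has beads. This fix rests on geometry and has little validation, so I will check both gels against manual wall-to-wall widths, reporting those, marked as manual, wherever beads merge with walls.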